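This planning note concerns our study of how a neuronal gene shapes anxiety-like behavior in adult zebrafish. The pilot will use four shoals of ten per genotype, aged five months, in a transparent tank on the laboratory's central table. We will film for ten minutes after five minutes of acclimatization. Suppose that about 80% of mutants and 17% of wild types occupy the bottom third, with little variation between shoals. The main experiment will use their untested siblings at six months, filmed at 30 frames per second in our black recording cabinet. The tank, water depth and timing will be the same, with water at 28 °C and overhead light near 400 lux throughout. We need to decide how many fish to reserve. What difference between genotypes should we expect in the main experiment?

The pilot difference is 80 − 17 = 63 percentage points, and I am tempted to carry it forward. With consistent shoals, sampling noise is unlikely to explain it. Siblings one month older are still adults and equally naive, while the tank, depth and timing match. Frame rate should not affect occupancy.

The surroundings do change, though. A transparent tank on a central table exposes fish to movement and an open room, whereas the cabinet gives them dark, still surroundings. Equal overhead light does not make those views equivalent, and bottom dwelling depends on perceived threat.

Even use of the water column would put about 33% in the bottom third. Wild types are already below that, so a calmer setting has little room to lower their score, while mutants could fall a long way. If the mutation heightens responses to visual exposure, the gap could largely vanish. If it causes constant anxiety or poor buoyancy, the gap could persist. The pilot cannot distinguish these.

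Does that change the reservation? Shoalmates influence each other, so I count shoals. For 80% power at 5% significance, I need roughly 16 times the variance divided by the squared difference. Assuming a between-shoal standard deviation of 15 points, a 30-point gap needs 16 × 225/900 = 4 shoals per genotype, while a 15-point gap needs 16 × 225/225 = 16. The unknown effect dominates, so this calculation cannot settle the number.

I expect a difference smaller than 63 points in the cabinet, possibly near zero. I am moderately confident of shrinkage, but cannot honestly give its size. I would provisionally hold 16 shoals, or 160 fish, per genotype. Before fixing that number, I would refilm the pilot shoals both in the cabinet and on the table, in counterbalanced order so that habituation is not mistaken for a setting effect, and size the main experiment from a conservative estimate of the cabinet difference.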